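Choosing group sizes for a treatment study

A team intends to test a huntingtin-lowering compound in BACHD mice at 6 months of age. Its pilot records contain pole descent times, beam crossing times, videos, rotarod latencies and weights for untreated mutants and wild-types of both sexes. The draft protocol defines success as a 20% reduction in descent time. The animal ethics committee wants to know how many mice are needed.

The target must be corrected before any animals are counted. BACHD mice can descend faster than wild-types from 2 to 12 months despite poor rotarod performance. An effective compound might therefore lengthen descent, and the draft could reward one that worsens sliding.

First establish the direction of the genotype gap in the pilot, since laboratories do not all find the same pattern. Score slides, falls and beam slips from the videos, and recompare times using controlled descents only, noting exclusions by genotype. Then define benefit as movement toward wild-type values. Prefer beam slips or rotarod latency as the primary endpoint, keeping time secondary.

For 80% power at a two-sided alpha of 0.05, each group needs about n = 16σ²/(fΔ)² mice. Here σ is the chosen endpoint's pilot standard deviation, Δ is its genotype gap, and f is the fraction that treatment should close. Closing half of a gap of two standard deviations requires about 16 mice per group, whereas closing half of a gap of one requires about 64. Calculate each sex separately, because pooling can inflate variance.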